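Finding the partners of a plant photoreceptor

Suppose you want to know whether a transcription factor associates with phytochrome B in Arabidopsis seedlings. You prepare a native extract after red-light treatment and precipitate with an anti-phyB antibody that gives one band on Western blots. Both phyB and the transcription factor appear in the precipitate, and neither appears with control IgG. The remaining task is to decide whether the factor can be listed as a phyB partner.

An antibody that is selective on denatured protein may still capture a folded relative, here phyD, together with its partners. Control IgG cannot reveal this. Probe the input, IgG and precipitate lanes with a selective phyD antibody, even if the input looks blank. Then repeat the precipitation identically from phyB-null seedlings, because mixed dimers could also explain phyD recovery from wild type. If phyD and the factor leave the precipitate but remain in the input, recovery depends on phyB. If both persist above IgG, the antibody cross-reacts, and the responsible phytochrome remains unresolved.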